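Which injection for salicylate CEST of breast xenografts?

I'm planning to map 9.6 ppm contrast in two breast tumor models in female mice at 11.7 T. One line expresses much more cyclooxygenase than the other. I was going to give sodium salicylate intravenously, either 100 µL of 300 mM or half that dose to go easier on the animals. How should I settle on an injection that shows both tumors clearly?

Run a pilot that includes aspirin DL-lysine. Going straight to salicylate could cost you signal. Aspirin is invisible until deacetylated, but at your full dose its lysine salt gives about threefold higher contrast in healthy male mouse kidneys. Whether it also wins in tumors is unsettled.

Give a few mice per group equimolar aspirin DL-lysine, sodium salicylate, or salicylate plus DL-lysine. Image at ±9.6 ppm with 3 seconds of 6 µT saturation for at least 60 minutes, then compare tumor asymmetry after subtracting the pre-injection values.

Do this at the dose you will really use. Aspirin does give contrast in breast xenografts, but expect to lose roughly three quarters of it if you halve the dose. The full dose is about 240 mg/kg of aspirin, with no assurance of tolerability, so monitor for toxicity. Leave cyclooxygenase out of the choice, since high- and low-expressing tumors reach similar contrast.

If aspirin beats both alternatives, use it. If adding lysine closes the gap, take either lysine preparation. If plain sodium salicylate does at least as well, keep it.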